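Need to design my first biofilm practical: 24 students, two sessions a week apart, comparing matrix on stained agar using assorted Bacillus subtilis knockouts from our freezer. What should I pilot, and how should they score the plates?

Pilot the whole week with wild type and epsH, tasA and sinR knockouts, if available. Check backgrounds first, because domesticated 168 makes poor biofilms, so matched NCIB 3610 derivatives are best.

Try MSgg and the simpler LBGM (LB, 1% glycerol, 0.1 mM manganese sulfate), with and without 40 µg/ml Congo red plus 20 µg/ml Coomassie blue. Spot 2 µl of culture, grow for three days at 30°C, then refrigerate, checking that differences survive until day seven. Keep photographs as backup. If a knockout grows poorly only on dye, use less or swap strains, since Congo red can inhibit cell envelope mutants, which students could mistake for reduced matrix.

Give twelve pairs coded strains and duplicate plates, each including wild type. Have them measure diameter and score wrinkling and color separately from 0 to 3 against your photographs, then pool results. Expect epsH and tasA to be flatter, and sinR compact and very wrinkled.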